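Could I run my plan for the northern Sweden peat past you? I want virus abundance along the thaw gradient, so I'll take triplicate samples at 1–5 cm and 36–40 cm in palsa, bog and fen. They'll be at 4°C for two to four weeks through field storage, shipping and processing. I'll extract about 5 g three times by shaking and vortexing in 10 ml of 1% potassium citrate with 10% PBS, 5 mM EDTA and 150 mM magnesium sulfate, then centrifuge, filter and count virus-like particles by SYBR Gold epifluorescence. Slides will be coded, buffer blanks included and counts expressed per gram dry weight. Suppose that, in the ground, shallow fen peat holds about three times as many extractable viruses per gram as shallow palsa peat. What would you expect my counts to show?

The step I'd think hardest about is the two to four weeks at 4°C, because microbes stay active and viruses can be both produced and lost. To erase a threefold difference, though, storage would have to cut fen counts by about two thirds relative to palsa, or triple palsa counts relative to fen. A proportional change shared by both would leave the ratio alone.

That large a differential seems unlikely. Your shallow samples come from seasonally thawed peat, for which 4°C is an ordinary temperature, and you avoid adding a freeze-thaw cycle. Cold slows turnover, association with peat tends to protect particles, and SYBR Gold counts them whether or not they remain infectious. My rough expectation is drift of tens of percent, which could move the ratio without removing the contrast. Keep the samples sealed at field moisture and spread the habitats evenly across processing dates. Any deep palsa collected frozen deserves more caution because it will thaw in storage, but that doesn't affect this shallow comparison.

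The other concern is that humic material can raise background fluorescence and hide faint particles, perhaps differently between habitats, and buffer blanks won't show that. It would have to conceal most particles in one habitat to overturn the result, and haze that severe should be obvious on the slides and reducible by dilution. Incomplete recovery matters less here, since your premise already concerns extractable viruses, and three rounds in amended citrate are a sensible way to collect them.

I would expect your counts to show shallow fen clearly above shallow palsa, at roughly threefold, with something like two- to fourfold unsurprising. That assumes your threefold figure is also per gram dry weight, which is the right basis given how much wetter fen peat is. Go ahead as planned, and report the values as extractable virus-like particles per gram dry peat.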